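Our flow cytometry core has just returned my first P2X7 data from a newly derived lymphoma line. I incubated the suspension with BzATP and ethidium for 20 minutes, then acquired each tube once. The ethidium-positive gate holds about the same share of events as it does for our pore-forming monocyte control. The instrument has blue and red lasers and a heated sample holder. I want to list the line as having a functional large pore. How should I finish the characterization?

Add TO-PRO-3 and acquire against time. On a cytometer, just as under a microscope, ethidium can label cells that would exclude a larger cation. Equally full gates therefore need not mean equal permeability, and one late reading cannot show which population started first.

Prepare separate ethidium and TO-PRO-3 tubes for the lymphoma line and the monocytes. For each, include vehicle, BzATP, and BzATP with a selective P2X7 antagonist. At 37°C and stable pH, collect a baseline, add the stimulus, and acquire for at least 20 minutes. Read TO-PRO-3 with the red laser, collecting near 661 nm. Gate out debris and doublets, and start with healthy suspensions, since damaged cells stain anyway. Set each dye's gate from its vehicle tube, then plot the positive percentage in short time bins to compare onset.

List the line as pore-forming if both dyes show antagonist-sensitive entry. If only the monocytes admit TO-PRO-3, record ethidium permeability with no large pore detected under these conditions, and stimulate longer or harder to check for slow entry. If the monocytes also exclude it, fix the assay first.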